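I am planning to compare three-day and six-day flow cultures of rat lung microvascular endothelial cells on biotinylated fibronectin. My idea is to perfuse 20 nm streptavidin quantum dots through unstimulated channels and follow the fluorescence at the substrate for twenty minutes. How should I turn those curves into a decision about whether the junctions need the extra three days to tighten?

Compare the two ages with FITC-avidin, and keep dot readings apart under the heading of apparent permeability. Resting rat microvascular monolayers on capture substrates read around four times higher with dots than with avidin, despite avidin being smaller. Bright dots could persuade you that mature junctions are still open.

Check linearity and unused binding capacity without cells. Then deliver 0.09 µM avidin in Ringer's with 1% albumin, photographing during short tracer-free rinses at 2-minute intervals over 20 minutes. Permeability equals the slope divided by luminal brightness, times the volume-to-wall-area ratio. Finish with 10 nM platelet-activating factor, which should bring out avidin lines along the junctions as a positive control.

Why the dots read high is unresolved. They give diffuse signal that spares nuclei, which would fit passage through cells, but adhesion or retention inside cells could look identical. None of these possibilities changes your choice of tracer. The distinction matters only if you want to claim dot transport.

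Use the longer culture if it reproducibly lowers avidin accumulation, particularly along borders.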